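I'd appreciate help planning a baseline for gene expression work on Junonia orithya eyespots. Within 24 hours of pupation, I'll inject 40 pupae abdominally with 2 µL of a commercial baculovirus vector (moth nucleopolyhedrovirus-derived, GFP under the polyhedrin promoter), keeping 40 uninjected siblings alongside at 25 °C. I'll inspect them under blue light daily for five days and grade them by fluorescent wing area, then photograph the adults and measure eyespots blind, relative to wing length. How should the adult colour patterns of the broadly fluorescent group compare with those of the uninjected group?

The polyhedrin promoter is a very late viral promoter, active only after viral DNA replication. Broad GFP fluorescence therefore marks a spreading infection, which in a lepidopteran host damages tissue and disrupts metamorphosis. Your broadly fluorescent pupae will probably arrest or die before eclosion, leaving few or no adults to compare. Survivors will mostly be weakly infected or GFP-negative, so normal eyespots in them would not show that the vector is harmless, and abnormal ones could reflect tissue damage.

Pilot lower doses and later injections, include buffer-injected siblings, and score eclosion by fluorescence grade. If expression and survival cannot be separated, switch to local plasmid electroporation or piggyBac transgenesis.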